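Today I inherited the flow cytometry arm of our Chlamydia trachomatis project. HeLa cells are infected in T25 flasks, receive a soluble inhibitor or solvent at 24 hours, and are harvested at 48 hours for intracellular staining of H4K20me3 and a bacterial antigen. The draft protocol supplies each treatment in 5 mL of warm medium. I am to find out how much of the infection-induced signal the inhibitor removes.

Using flasks and a cytometer does not change the biology: feeding at 24 hours partly suppresses the later hypermethylation. Refed solvent flasks would be a fair control, but I would never see how much signal I had sacrificed. Instead, I will mix the stock into a little of each flask's own medium and return it, doing likewise with solvent. I will also keep untouched flasks and flasks that are only refed, each with a mock partner. Against the untouched infection, I can see what feeding costs and whether my solvent addition preserves the shift.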